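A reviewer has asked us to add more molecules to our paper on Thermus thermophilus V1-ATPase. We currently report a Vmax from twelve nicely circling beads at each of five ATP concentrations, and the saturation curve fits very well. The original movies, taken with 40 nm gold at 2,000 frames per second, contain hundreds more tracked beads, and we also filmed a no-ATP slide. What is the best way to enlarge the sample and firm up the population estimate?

Adding more circles could just make a biased answer more precise. Obvious circlers can be a slow minority of rotors, and a good saturation curve won't reveal that. Feeding blurrier beads into angle tracking introduces another error, because apparent center crossings swallow turns.

Instead, redo both selection and measurement in the frequency domain. After discarding pairs and tracking jumps, take the two-sided power spectrum of x + iy for every bead. With forward power F and backward power R, compute sum(F − R)/sum(F + R). Sum from 5% of the typical speed or 10 Hz, whichever is less, to 1,000 Hz.

Read the speed from the center of a Gaussian fitted to F − R over the longest unpaused run. Keep any bead, ring or not, whose score reaches 0.15 overall and 0.2 in that run, and whose Gaussian contains at least 80% of the difference area. Stiffen these criteria until your no-ATP slide yields almost nothing, then refit the means.

The shift is hard to predict for your instrument, so report spectral speeds for the original beads alongside those for the new rotors.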